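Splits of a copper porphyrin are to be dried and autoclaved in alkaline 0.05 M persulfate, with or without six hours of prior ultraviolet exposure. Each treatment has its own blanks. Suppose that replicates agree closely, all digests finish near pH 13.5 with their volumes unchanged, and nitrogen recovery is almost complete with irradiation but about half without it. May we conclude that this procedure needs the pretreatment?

A pretreatment that improves recovery can be making up for a reagent that runs short of something. Persulfate consumes hydroxide as it decomposes, which probably explains why vanadyl octaethylporphine yields poorly in weakly basic recipes, yet converts almost fully in 0.5 M NaOH without irradiation.

That explanation requires the base to be largely spent. A final pH near 13.5 means that a few tenths of a mole of hydroxide per litre remain, so these digests were strongly alkaline throughout. Separate blanks also account for any nitrogen introduced during irradiation.

The straightforward reading therefore holds: under these conditions, this compound needs the pretreatment for full recovery. Irradiate the samples for six hours, dry them completely, and digest with the reagent unchanged.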